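A fly geneticist would naturally assume that a normal PCR band after transposon excision means a restored gene. Yet such a line can lack detectable protein, possibly owing to a small lesion farther away. Screening by band size discards a mutant that antibody staining would reveal.

An electrophysiologist may similarly expect proton currents to reverse at the theoretical voltage. In tiny immune cells from tumours, leak shifts that reading toward zero, so insisting on it would probably discard sound recordings. In each case, a test suited to conspicuous examples becomes a condition of entry.

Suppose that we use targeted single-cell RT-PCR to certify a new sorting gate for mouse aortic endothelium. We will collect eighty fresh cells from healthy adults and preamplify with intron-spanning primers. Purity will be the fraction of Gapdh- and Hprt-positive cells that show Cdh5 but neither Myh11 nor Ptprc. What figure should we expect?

Here too, one idealised trait decides membership, so true members without it go uncounted. A blank Myh11 reaction corresponds to the altered band or the ideal reversal. Expect a figure that could approach zero even with a good gate, because aortic endothelial cells can all carry faint Myh11. The evidence is limited and the signal's source unresolved. Since real contaminants also survive sorting, retain the marker and score its strength:

1. Profile smooth muscle cells from the same aortas.
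2. Plot Myh11 Ct for both populations. Place the cutoff midway between their medians, provided it lands in a clear gap.
3. Count Cdh5-positive, Ptprc-negative cells as endothelial when Myh11 is undetected or its Ct exceeds the cutoff. Report overlapping cells as ambiguous.
4. Confirm that counted cells generally express endothelial Gpr116 and Eltd1, with muscle Lgr6 and Mrgprf low or absent.
5. Recalculate purity with the cutoff moved one or two cycles each way.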